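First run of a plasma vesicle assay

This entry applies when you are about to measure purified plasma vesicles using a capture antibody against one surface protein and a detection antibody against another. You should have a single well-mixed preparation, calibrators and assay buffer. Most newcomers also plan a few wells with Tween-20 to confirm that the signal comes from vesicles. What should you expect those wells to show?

Be prepared for them to read higher than the untreated wells. At 15%, Tween-20 can almost triple real vesicle signal, so a failure to fall does not demonstrate nonspecific binding. That figure comes from sparse data on one commercial plasma standard in a CD81/CD63 digital bead assay. Find out what your own system does as follows.

1. Make six aliquots from the same tube, and reserve one untreated. A common source ensures that differences reflect the treatments.
2. Add Tween-20 to three of them, at final concentrations of 1%, 5% and 15%. One concentration alone could hide a trend. A rise might reflect fragmentation or better epitope exposure, but you needn't know the cause to judge the control.
3. Sonicate the other two for 5 and 20 minutes, cooling them to limit heat damage. The longer treatment can give a nearly blank reading, although your instrument may need another duration.
4. Match the detergent in blanks and calibrators to each aliquot, then run equal inputs in replicate. Unmatched buffers can make a detergent effect look like a difference in vesicle quantity.
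5. Subtract the matching blanks, and rule out treatments under which signal persists or increases. Do not infer that the vesicles stayed whole, since any particle showing both proteins is counted.
6. For treatments that approach the blank, assay the two antigens one at a time. Both must survive, because loss of an antibody's binding site would remove signal from any source.
7. If an antigen disappears or no treatment works, try changing the sonication or moving to a stronger detergent. Neither is assured, so repeat steps 4 to 6.
8. Record as your routine control the treatment that abolishes the two-protein signal with both antigens still detectable. If your existing detergent control meets that test, keep it.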